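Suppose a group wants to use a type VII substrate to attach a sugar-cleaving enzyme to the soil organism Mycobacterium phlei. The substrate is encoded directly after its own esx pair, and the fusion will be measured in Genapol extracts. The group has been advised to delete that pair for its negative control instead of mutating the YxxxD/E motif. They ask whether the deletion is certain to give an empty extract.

Is the deletion sure to work?

No. It is the best starting choice, but its success is established for one heterologous ESX-5 substrate in M. marinum. There, removing the pair makes the protein undetectable in supernatant and extract while it remains in cells. Whether this reflects blocked delivery or reduced abundance is unsettled.

Why not use a motif mutant that is absent from the medium?

In that same system, the motif mutation abolishes release but leaves the protein Genapol-extractable. The group should therefore treat release and extraction of its fusion as separate properties.

What should the group do?

Grow intact and pair-deleted constructs together and TCA-precipitate their supernatants. Rotate whole cells in PBS with 0.5% Genapol X-080 for 30 minutes at room temperature, then separate the extract. Blot all three fractions, including GroEL for lysis and a dilution series of the intact sample. If the deletion leaves an extract band or too little cellular protein, try a mutant of the responsible secretion system and stain intact bacteria. Adopt the deletion when its extract is empty and the intact construct gives a band at matched cellular levels.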